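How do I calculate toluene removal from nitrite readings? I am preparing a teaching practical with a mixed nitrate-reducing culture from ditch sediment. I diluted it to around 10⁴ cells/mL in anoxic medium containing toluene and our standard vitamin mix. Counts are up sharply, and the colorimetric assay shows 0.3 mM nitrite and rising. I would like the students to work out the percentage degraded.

The natural first move is dividing by the theoretical yield, but that could count toluene that is still there. In heavily diluted benzene enrichments, comparable nitrite can appear before degradation starts, apparently because other organisms use the vitamins first. Degradation comes later, with slower nitrite accumulation. Whether your toluene culture behaves likewise needs checking. Follow toluene by gas chromatography, including uninoculated, toluene-free and vitamin-free bottles. Similar nitrite without toluene points to other donors. Meanwhile, have students label their result "nitrate reduction, possibly with no toluene removal."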